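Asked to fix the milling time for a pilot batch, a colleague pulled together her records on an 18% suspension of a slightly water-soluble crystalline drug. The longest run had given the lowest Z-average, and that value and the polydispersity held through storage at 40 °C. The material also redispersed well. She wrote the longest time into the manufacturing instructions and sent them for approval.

Such readings come from a diluted aliquot dominated by nanoparticles, in which occasional large crystals may never reach the beam. Longer milling also makes particles more soluble, so her chosen setting could be the likeliest to grow needles in warm storage. Approval should wait for microscopy. She should view undiluted material from each milling time at 200× and 500×, when new and after ten sealed days at ambient temperature and 40 °C. Needles exceeding 2 µm disqualify a batch regardless of Z-average. The pilot setting must give needle-free material in independent runs.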